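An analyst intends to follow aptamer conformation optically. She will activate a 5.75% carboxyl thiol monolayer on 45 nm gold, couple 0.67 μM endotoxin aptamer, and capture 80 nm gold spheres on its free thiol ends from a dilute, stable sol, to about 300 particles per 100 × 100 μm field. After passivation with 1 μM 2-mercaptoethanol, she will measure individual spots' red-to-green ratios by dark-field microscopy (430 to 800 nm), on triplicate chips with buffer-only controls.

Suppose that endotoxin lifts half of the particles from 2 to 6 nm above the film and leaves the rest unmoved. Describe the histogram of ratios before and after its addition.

The histogram depends first on whether each spot is one particle. At 300 particles per 10,000 μm², the typical spacing is several micrometres, well above the optical resolution. Random placement should leave only a few percent with an unresolved neighbour, and a stable sol should contribute few aggregates. You will therefore see individual particles, with no averaging between those that move and those that do not.

At a 2 nm gap, an 80 nm sphere couples strongly to the film and scatters in the deep red, very roughly at 670 to 720 nm. At 6 nm, the coupling weakens and that resonance moves many tens of nanometres towards the blue. Differences in particle size, faceting and film roughness will broaden both populations, and these do not cancel between different spots. They would have to rival the effect of tripling the gap to hide the split, which is unlikely with reasonably uniform spheres. Following the same spots before and after would remove most of that variation.

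The other difference between the two readings is the material around the particles. Bound endotoxin raises the local refractive index slightly and shifts the resonance to the red, opposing the lift, and the buffer controls will not subtract this. It should be much smaller than the gap effect, provided that both readings are taken in the same buffer. The red band should sit near the initial resonance, around 700 nm, so that the shifted peak moves out of it.

Before addition, expect one fairly broad peak at a high red-to-green ratio, with a few outliers. Afterwards, expect two peaks of about equal area, roughly 150 particles each per field. One stays at the original position, and the other appears at a distinctly lower ratio, possibly with overlapping tails. The mean falls between them, while the buffer-only chips keep their single peak.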